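A clump of nuclei, still attached to the dish but no longer green: that is what a fluorescent reporter virus can leave after fusing and killing cells. I read that scoring by fluorescence calls these advanced infections uninfected, so the clumps must be found by their nuclei.

I also read about blood analysers that recognise neutrophils by the enzyme myeloperoxidase. Even gentle isolation makes the cells release it, and some are then logged as monocytes, although the nuclear channel still gets the total right. Both methods fail because a cell can outlast its identifying signal.

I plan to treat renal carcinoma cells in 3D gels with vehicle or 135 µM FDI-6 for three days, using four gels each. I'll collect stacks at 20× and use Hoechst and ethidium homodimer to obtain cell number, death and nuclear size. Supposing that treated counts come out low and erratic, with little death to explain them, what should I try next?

My count rests on a single signal that the treatment could alter, and any cell that loses such a signal looks like empty space. Hoechst corresponds to the green fluorescence and the enzyme. I would exaggerate cell loss and understate nuclear damage, with separately counted fragments pulling the total the other way. But I can't borrow the remedy from my reading, because both cases fall back on nuclei.

At this dose, FDI-6 can leave about half the cells with no Hoechst-visible nucleus, and ethidium may not flag them. The cause is unknown. So I'll add 2 µM calcein-AM for 30 minutes and segment bodies without nuclear seeds, including ethidium-positive cells and checking transmitted light for dim ones. Then I'll assign each piece of DNA to its body and report total cells with the fragmented and undetectable fractions. Blinded manual counts should match my totals, and vehicle gels should have almost no bodies without nuclei.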